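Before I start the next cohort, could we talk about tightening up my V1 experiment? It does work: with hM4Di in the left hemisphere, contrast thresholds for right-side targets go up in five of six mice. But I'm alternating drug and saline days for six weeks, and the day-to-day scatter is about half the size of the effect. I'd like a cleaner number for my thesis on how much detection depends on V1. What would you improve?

I'd switch to optogenetic silencing on interleaved trials, so each session has its own control and daily scatter largely cancels. It also leaves less time for compensation than hours of hM4Di, which can understate V1's contribution.

Silence left, right and both sides, since unbalancing the hemispheres can bias choices and inflate your number. This is uncertain in V1, so check for opposite false-alarm shifts that cancel bilaterally. If they do, report the bilateral sensitivity loss.

Use ChR2 in inhibitory neurons (VGAT-ChR2 or PV-Cre) over mapped V1, starting at a few milliwatts per site on a random 25 to 30% of trials, from just before the stimulus through its end. Include a masking light and opsin-free controls, and confirm silencing and its spread by recording.

If you stay with hM4Di, add a bilateral group, interleave left-side targets (not a neutral reference, since bias may shift them too), randomise drug and saline within pairs of days, fix the injection timing, and give the drug to mice without hM4Di.

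Either way, fit lapses and false alarms, and report bias, sensitivity and threshold ratios with confidence intervals across mice, ideally eight to ten.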